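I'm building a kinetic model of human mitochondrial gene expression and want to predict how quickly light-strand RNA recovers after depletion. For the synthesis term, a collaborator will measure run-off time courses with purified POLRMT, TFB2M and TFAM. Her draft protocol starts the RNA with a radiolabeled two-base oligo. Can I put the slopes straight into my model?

**Best answer:** Such data count only transcripts grown from the labeled primer, so poor priming reads as slow synthesis and would lengthen your predicted recovery by an unknown amount. At this promoter, a two-base primer slips on the opening repeat or gets trapped as a dead-end trimer. Ask her to switch to the 5′-phosphate-labeled RNA trinucleotide for +1 to +3, which gives efficient run-off despite being one base repeated. She should not move it to +2 to +4 to gain an anchoring base, because that version primes weakly. Fit your slopes after the switch.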